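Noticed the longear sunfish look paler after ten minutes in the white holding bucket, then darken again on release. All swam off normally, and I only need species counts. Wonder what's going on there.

That's normal background matching, probably with a little handling stress mixed in. Sunfish have pigment cells in their skin called melanophores. Against a white bucket, nerve signals draw the dark pigment into the center of each cell, so the fish looks paler within minutes. Back over the darker creek bed, the pigment spreads out again. Adrenaline and related hormones released during capture can cause the same blanching.

Since they darkened again and swam off normally, I have no reason to think they were harmed, and my counts are unaffected. I can carry on as I am, with a few small habits worth keeping:

1. I'll identify pale fish by structure, using the long ear flap, short rounded pectoral fin and fairly small mouth, since faded colors make young sunfish easier to confuse.
2. If I want a photograph for confirmation, I'll take it straight out of the net, or hold the fish in a dark bucket to keep more of its color.
3. On hot days I'll keep the bucket shaded and uncrowded, and refresh the water between hauls. Gulping at the surface or losing balance would be the signs to release them right away.

If I'm curious, putting a few in a dark bucket and a few in the white one for ten minutes should show how much is due to background alone.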